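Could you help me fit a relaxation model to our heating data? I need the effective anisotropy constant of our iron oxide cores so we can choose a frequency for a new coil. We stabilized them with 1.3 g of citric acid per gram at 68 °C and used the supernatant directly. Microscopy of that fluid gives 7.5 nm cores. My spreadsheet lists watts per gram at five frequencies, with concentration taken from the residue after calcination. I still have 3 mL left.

Establish the mass behind those values before fitting. Your treatment can leave around half the iron as complexes or tiny paramagnetic fragments. These give almost no heat but still become residue on calcination. Every point could be about twofold low, and the fit would absorb that error into the anisotropy.

1. Freeze a measured aliquot of the remaining fluid at 250 K and sweep it to 5 T in a magnetometer.
2. Remove the water and holder contributions, then extend the high-field straight line back to zero field to obtain m₀.
3. Compute the magnetic oxide concentration, c = m₀/(σ × aliquot volume). Use about 50 A·m²/kg for σ, since your cores are less magnetic than bulk oxide.
4. Rebuild the spreadsheet as corrected heating power/(c × heated volume), in W/g.
5. Compare 0.70c with the total iron concentration from calcination. Their ratio is the magnetic fraction, which should be near one for the same particles dispersed without citrate.
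6. Fit the model, then repeat across plausible σ values, because every point scales with σ.

Choose the coil once you know whether that uncertainty changes the preferred frequency.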